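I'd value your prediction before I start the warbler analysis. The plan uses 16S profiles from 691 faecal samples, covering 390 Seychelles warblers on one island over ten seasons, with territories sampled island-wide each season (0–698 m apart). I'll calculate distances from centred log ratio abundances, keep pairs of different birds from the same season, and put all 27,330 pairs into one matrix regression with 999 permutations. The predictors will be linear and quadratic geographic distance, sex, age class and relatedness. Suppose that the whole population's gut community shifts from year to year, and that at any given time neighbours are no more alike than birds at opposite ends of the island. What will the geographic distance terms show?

Let's write each bird's centred log ratio profile as a seasonal mean plus an individual deviation. We might worry that pooling years lets temporal change masquerade as geography. That could happen if distant pairs tended to come from different years and close pairs from the same year. Here, though, both members of every pair come from one season. When we subtract their profiles, the shared seasonal mean cancels, however far it has moved since the previous year.

We still have a subtler route, because birds could be more variable in some seasons, lifting all the distances for those seasons. To produce a slope or curve, those seasons would also need to contribute a distinctly different mix of geographic separations. With island-wide sampling each time, we can draw ten flat clouds of points, perhaps at different heights, each spread similarly across 0–698 m. Pooling them gives a thicker cloud that is still essentially flat.

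Finally, our 27,330 pairs come from only 390 birds, so they are not independent. That does not create a slope, but it would exaggerate significance if we shuffled individual pairs. Matrix permutation addresses the sharing of samples by moving rows and columns together, and here those moves should stay within seasons, matching the comparisons we kept.

We should therefore expect both the linear and quadratic geographic coefficients to be near zero and nonsignificant, apart from the usual chance false positives. After allowing for sex, age class and relatedness, the fitted relationship should be essentially flat across the island. The year-to-year shift will not manufacture a distance effect in this design.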